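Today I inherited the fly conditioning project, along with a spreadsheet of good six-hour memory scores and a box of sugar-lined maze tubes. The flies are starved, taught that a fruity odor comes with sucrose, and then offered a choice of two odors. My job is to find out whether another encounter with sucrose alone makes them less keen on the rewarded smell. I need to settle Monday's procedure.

These scores arise from hungry flies approaching a smell that predicted sugar, and whether extra sucrose weakens that approach depends on where they meet it. Those maze tubes would probably leave it intact, as would adding a novel odor. Three hours after training, I'll give five minutes in unscented, housing-type agar vials lined with dried sucrose paper, alongside plain-paper controls, then return everyone to plain agar and test at six hours. Vials work even after vial training, so context mismatch isn't the reason. With only one laboratory's evidence, I'll confirm the drop here first.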